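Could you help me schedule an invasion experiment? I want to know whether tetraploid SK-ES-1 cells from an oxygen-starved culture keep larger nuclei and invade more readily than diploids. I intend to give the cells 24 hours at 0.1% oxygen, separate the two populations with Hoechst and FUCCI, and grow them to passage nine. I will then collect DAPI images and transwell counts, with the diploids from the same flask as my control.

Start a second flask that never enters the hypoxia chamber, because your intended control changes as it grows. Exposed diploids of this line look normal off the sorter, yet by passages 6–10 their nuclei resemble the enlarged ones of the exposed tetraploids. Comparing those two would conceal the enlargement in both. Unexposed diploids keep their size, and nobody knows why the exposed ones do not.

On sorting day, collect diploids and tetraploids from each flask with your Hoechst and FUCCI gates. Record nuclear area in all four, alongside parental cells.

During expansion, keep passage numbers matched. On the day you seed the transwells, repeat the imaging and set each fraction against its first measurement. Assay all four, since the unexposed tetraploids help you separate ploidy from exposure. Similar nuclei need not mean similar invasion.

If both diploid fractions have moved, inspect your culture, sorting and imaging first. Otherwise, express invasion relative to the unexposed diploids. If only the exposed diploids have enlarged, measure their DNA content and withdraw them as the diploid control.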